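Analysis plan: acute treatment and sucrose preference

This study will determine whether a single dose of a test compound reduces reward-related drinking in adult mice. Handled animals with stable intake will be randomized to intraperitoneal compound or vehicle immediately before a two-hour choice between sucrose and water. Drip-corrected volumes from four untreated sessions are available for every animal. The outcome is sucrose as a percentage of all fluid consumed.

Because unfamiliar injections can depress this percentage through added water alone, the untreated sessions will serve only as reference ranges. All animals will receive vehicle before daily sessions for approximately two weeks, continuing until treatment, as the response can survive alternate-day exposure.

Dosing will require three consecutive injected sessions with water intake and preference within range, a pragmatic criterion awaiting validation. Stable sucrose consumption will not qualify. These sessions will form the baseline.

Each fluid will be analyzed before preference. Increased water in both arms will prompt further habituation and retesting.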